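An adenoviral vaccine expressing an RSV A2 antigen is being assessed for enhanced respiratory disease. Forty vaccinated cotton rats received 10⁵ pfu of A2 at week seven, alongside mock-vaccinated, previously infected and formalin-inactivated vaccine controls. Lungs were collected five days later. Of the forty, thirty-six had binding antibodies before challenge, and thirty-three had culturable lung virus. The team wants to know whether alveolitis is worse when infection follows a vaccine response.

A hasty redesign would discard a usable experiment. Informative animals need both antibodies and replicating lung virus, so their number equals the seropositive count times the breakthrough fraction among them. Potent vaccines push that fraction toward zero under matched challenge, which calls for a subgroup B challenge with marginal vaccine doses. Here, however, thirty-three lungs grew virus and only four animals were seronegative, so at least 33 − 4 = 29 qualify. Keep the A2 experiment. Confirm that formalin-inactivated vaccine significantly raised alveolitis above both negative controls, then compare the qualifying animals with all three.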